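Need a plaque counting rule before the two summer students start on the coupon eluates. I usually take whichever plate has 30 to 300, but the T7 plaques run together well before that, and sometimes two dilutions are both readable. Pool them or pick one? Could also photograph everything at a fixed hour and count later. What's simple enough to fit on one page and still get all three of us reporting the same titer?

Pool them, lower the ceiling to 100, and count at a fixed incubation time, since T7 plaques keep growing. For the page:

1. Plate 100 µL per dilution in duplicate, using 3 mL of 0.7% top agar. Label tubes by exponent, with undiluted as 0.
2. Incubate at 37 °C and count at 4 hours. Photograph first, on a dark background with the label showing.
3. Use every dilution averaging 100 plaques or fewer per plate, including low counts and zeros. Reject plates only for merging, smearing or bad lawns, and record why.
4. Count touching plaques separately if their outlines show separate circles.
5. Divide total plaques by the total volume of undiluted eluate plated. For example, 82 and 90 at 1:100 plus 7 and 11 at 1:1,000 gives 190 in 0.0022 mL, or 86,000 PFU/mL. Multiply by elution volume for PFU per coupon.
6. Mark totals under 20 as estimates. Report no plaques as below detection (5 PFU/mL for two undiluted plates).
7. If everything is crowded, replate higher dilutions from refrigerated eluate.

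Try the timing once before printing, and drop to 3 hours if plaques already merge. Then have all three of you count the same ten plates blind, aiming to agree within 10%, and share one spreadsheet with locked formulas.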